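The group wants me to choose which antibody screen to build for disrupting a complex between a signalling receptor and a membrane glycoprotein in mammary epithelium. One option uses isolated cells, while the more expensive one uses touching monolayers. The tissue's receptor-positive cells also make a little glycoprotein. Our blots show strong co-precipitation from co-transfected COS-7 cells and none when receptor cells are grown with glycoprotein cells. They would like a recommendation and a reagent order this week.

The natural first move is to order the isolated-cell screen, since the mixed cultures suggest that contact contributes nothing. But that choice rests on receptor cells that were given no glycoprotein, whereas in tissue they have some. If the receptor needs glycoprotein beside it to capture more from a neighbour, our negative is built into the design, and I would be buying a screen blind to that complex. The evidence for such behaviour is narrow, so I should test it before spending.

1. I will check COS-7 cells for endogenous glycoprotein.
2. I will prepare HA and V5 versions of the glycoprotein, placing the tags on the cytoplasmic side away from binding motifs. V5 will never go into cells receiving FLAG-receptor.
3. The deciding culture will pair receptor-plus-HA cells with V5 cells. Beside it I will pair receptor-only cells with V5 cells, matching receptor and V5 expression.
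4. For background I will pair HA-only cells with V5 cells. For cross-reactivity I will pair receptor-plus-HA cells with empty-vector cells.
5. I will trypsinize and mix about 24 hours after transfection, then allow 48 hours together. I will also grow the deciding culture's populations apart and combine their lysates.
6. I will precipitate FLAG and blot inputs and precipitates for all three tags. My measure is precipitated V5 divided by precipitated FLAG, because HA could come from the receptor's own membrane. It must exceed the empty-vector and combined-lysate values, with a clean background lane.

If only the deciding culture is positive, I will recommend monolayers whose receptor cells express both proteins. If both test cultures are positive, contact still matters, but added glycoprotein in receptor cells is unnecessary. If neither is, isolated cells are a reasonable choice, with association between cells recorded as undetected. Even a positive will not establish direct binding or importance in tissue. The order should wait for this blot.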